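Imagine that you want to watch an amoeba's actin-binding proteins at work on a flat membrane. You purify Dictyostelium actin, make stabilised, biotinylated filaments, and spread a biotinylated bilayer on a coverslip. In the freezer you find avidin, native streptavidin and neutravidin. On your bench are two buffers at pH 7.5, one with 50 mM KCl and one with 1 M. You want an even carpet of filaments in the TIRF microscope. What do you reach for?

Many of you will take any linker and the salty buffer, reasoning that salt removes sticking while biotin binds regardless. But a tight bond is useless until the partners meet, and this biotin is riding on a long, negatively charged filament.

So ask what that filament encounters. Avidin, with an isoelectric point near ten, is positive and pulls it down. Use 50 mM and expect a carpet within minutes. At 1 M, expect very little. Native streptavidin, with an isoelectric point near five, pushes it away, so here 0.5–1 M helps. Neutravidin is closer to neutral, and either buffer will do.

Having chosen your pair, saturate the bilayer with linker, rinse, and add dilute filaments in ten-minute rounds until coverage stops rising.

Have you now proved attachment through biotin? You haven't, because charge could be holding the carpet. Block the linker with free biotin in a second chamber. If much actin stays, change to neutravidin. And because these rules come from mainly qualitative observations, try a short salt series with blocked controls whenever you change pH or lipid charge.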